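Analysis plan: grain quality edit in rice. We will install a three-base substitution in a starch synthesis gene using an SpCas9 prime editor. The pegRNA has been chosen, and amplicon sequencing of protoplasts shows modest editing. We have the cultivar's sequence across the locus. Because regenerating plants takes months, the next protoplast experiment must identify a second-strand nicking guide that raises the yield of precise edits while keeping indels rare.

We will enumerate guides on the edited allele, opposite the pegRNA strand, accepting both NGG and NAG PAMs. Those whose protospacer or PAM depends on the substitution (PE3b) will be tested first, since nicking after editing limits indel-forming simultaneous nicks. An NGG-only search often misses this option, although SpCas9's weak NAG recognition can suffice. Support for NAG guides is limited, so each must exceed the pegRNA-only control in precise editing across replicates while meeting our indel limit. NGG guides that also nick unedited DNA will be considered only if none passes.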